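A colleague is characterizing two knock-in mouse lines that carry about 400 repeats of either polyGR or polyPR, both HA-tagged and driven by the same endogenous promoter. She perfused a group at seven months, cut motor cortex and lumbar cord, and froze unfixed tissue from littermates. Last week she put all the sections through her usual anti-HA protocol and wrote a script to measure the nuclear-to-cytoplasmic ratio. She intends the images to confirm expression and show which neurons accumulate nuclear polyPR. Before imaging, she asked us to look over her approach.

She should establish expression from the frozen tissue first. Expect cytoplasmic polyGR in neurons, but polyPR sections that resemble wild type even when the protein is present. The familiar nuclear pattern comes from short, overexpressed repeats. Switching to anti-PR may fail too, because both stains need enough accessible epitope in fixed tissue.

1. Run quantitative RT-PCR with one primer across an upstream exon junction and the other in the tag. This shared amplicon avoids the repeat and excludes the wild-type allele. Subtract the housekeeping Ct to get ΔCt, subtract the polyGR line's mean ΔCt to get ΔΔCt, and report 2^(−ΔΔCt).

2. Homogenize unfixed tissue in RIPA buffer with 2% SDS, sonicate, and spin at 13,000g for 20 minutes at room temperature. Keep the supernatant.

3. Measure each repeat by electrochemiluminescence sandwich immunoassay. Wild type defines background, and the other line checks specificity. Comparing amounts across antibody pairs requires calibration.

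4. Pilot anti-PR alongside anti-HA. The positive controls are polyGR tissue for HA and, ideally, tissue with known polyPR aggregates for PR.

5. Apply the script only where signal exceeds wild type, since it will otherwise calculate ratios of background. Present negative images beside the transcript and lysate data.

If the lysate is positive and the sections are blank, she should write "expressed, localization unknown." The common promoter suggests similar cell types without proving them. Phenotyping should continue, because motor neurons can be lost without stainable polyPR. If the lysate is also negative, she should check assay sensitivity and repeat integrity.

The evidence for this expectation is narrow, so her pilot matters. Antibodies may miss a soluble conformation, or there may be less protein despite equal transcripts. No staining remedy has been demonstrated.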